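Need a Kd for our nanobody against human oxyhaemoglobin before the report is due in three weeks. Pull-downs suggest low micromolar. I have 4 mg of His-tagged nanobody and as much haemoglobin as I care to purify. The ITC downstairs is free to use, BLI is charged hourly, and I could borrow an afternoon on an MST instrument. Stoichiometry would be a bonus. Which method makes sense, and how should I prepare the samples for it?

Use the ITC. It's free, suits low micromolar affinities and gives stoichiometry.

Prepare fresh haemoglobin, gel filter both proteins and dialyse them in the same beaker of cold PBS. Keep the haemoglobin dilute, since at millimolar concentrations without reductant it can lose binding overnight, probably through oxidation. Measure concentrations afterwards, checking at 630 nm for methaemoglobin.

Start with 30 µM haemoglobin as αβ dimer (60 µM haem) in the cell and 350 µM nanobody in the syringe, using 19 injections of 2 µL at 25 °C. A 200 µL instrument needs about 0.4 mg of nanobody per run, so you can afford triplicates and a blank into dialysate. An n of 1 means two nanobodies per tetramer.

If the heats are tiny, try 15 °C, then fall back on BLI with immobilised nanobody. I'd skip MST, since haem absorbance can interfere with the fluorescence.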